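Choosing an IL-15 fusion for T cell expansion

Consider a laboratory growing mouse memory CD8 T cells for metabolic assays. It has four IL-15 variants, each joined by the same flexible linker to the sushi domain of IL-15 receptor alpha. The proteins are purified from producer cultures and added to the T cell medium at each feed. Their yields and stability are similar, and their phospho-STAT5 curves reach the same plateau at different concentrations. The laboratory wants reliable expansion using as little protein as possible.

A potency assay is most useful when it presents the ligand as the application will. An important mismatch occurs when responding cells constitutively express a cytokine attached to their own signaling receptor. Strong soluble agonists can then give almost no lasting signal, and weak variants must be screened with multiple linkers for sustained function.

Although the present reagents are also cytokine-receptor fusions, they reach the T cells through the medium. The cells make their beta and common gamma chains with no ligand attached. Moreover, the titrations measured the finished proteins, linker included, in the form in which they will be used. Ordinary potency ranking is appropriate.

Fit each dose response on a molar scale with a four-parameter logistic curve, and choose the protein with the lowest reproducible EC50. Begin near the concentration giving 90 percent of the maximal response, which is nine times the EC50 when the Hill slope is one. Adjust the feeding dose using viable cell counts over a normal expansion. A weaker variant would be expected to need more protein for the same stimulation.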